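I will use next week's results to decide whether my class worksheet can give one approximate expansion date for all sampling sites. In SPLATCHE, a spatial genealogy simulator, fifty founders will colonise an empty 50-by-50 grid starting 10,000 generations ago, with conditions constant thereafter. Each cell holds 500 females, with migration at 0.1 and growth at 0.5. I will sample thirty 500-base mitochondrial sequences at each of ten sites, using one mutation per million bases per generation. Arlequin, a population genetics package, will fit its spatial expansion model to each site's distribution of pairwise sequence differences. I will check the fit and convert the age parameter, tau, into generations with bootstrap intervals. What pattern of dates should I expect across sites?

The mutation rate per sequence is 500 times one in a million, or 0.0005 per generation. Two lineages separated for 10,000 generations should therefore differ at about ten positions, giving a tau near 10, with each unit worth 1,000 generations.

Distant sites are colonised later, so could they look younger? The front advances at roughly twice the square root of growth times diffusion. Migration of 0.1 shared among four neighbours gives a diffusion coefficient of 0.025, and hence about 0.2 cells per generation. Even the full diagonal of seventy cells takes only 300 to 400 generations. Lineages merging along that route would shift the date by a few percent at most, and fifty founders add only about fifty generations of older ancestry.

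Recent local ancestry could matter more, since it piles up identical pairs and distorts the distribution. But each cell receives about fifty migrants per generation. Looking backwards, two lineages merge at a rate of one in 500, while one or the other leaves at about 0.2, so only around one percent merge before separating. Once dispersed among 1.25 million females, few meet again until the expansion. Arlequin's spatial model also allows for that small local component.

Repeated mutation at the same base could hide differences, but ten changes across 500 positions lose only around one percent with uniform rates. Chance is the larger influence. Thirty nearly independent lineages carry about 150 mutations altogether, implying roughly eight percent uncertainty, or 800 generations, and somewhat more where branches are shared. That exceeds the entire colonisation delay.

I expect, with good confidence, dates scattered around 10,000 generations, mostly between about 8,000 and 12,000, with overlapping intervals and no convincing trend with distance from the origin. Run it as planned, since one approximate date should serve the worksheet well.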